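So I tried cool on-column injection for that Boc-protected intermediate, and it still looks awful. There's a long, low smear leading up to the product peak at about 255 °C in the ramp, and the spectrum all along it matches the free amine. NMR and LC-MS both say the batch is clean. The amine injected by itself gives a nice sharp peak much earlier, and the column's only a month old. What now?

Your compound is almost certainly losing its Boc group inside the column. Amine formed along the way runs ahead of the surviving parent, producing the smear. Cool injection protects it only at the inlet, and 255 °C is too hot for many Boc groups.

I'd assay this intermediate by HPLC or quantitative NMR and carry on with the synthesis. If you need GC, try these in order:

1. Lower the elution temperature. Use a 10 to 15 m, 0.25 mm nonpolar column with a 0.1 µm film, helium at 2 to 3 mL/min if your pump allows, and a 5 to 10 °C/min ramp. Aim for elution below about 200 °C. For a quick test on your present column, double the flow and see whether the smear shrinks relative to the parent.

2. If it persists at lower temperatures, suspect acidic deposits, which can catalyze cleavage even in a young column. Trim 0.5 m and fit a fresh deactivated retention gap.

3. If it won't elute cool enough, deprotect an aliquot with TFA, basify, extract and run the amine, which you know behaves well. That measures the total, including any amine originally present.

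Don't count the smear as an impurity or repurify because of it, since your NMR and LC-MS are the better evidence here.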